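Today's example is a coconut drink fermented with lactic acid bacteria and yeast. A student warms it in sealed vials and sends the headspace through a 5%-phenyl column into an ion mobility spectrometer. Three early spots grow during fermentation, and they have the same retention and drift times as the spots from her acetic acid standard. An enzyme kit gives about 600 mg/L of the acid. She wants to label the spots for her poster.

Such spots arise when vapours leave the column, become ionised and drift through a gas, often giving several ions per compound. On some instruments, ethyl acetate lands on two acid positions and diacetyl on a third. Meanwhile, the acid can stay invisible, in dairy even around 700 mg/L, so her kit settles nothing about the spots. The evidence is thin and laboratories disagree, so she must check her own instrument and drink.

She should first run acetic acid, ethyl acetate, diacetyl and ethanol separately. Then comes the test that matters most. She measures a similar drink with little yeast activity and at least as much assayed acid, or spikes hers at matched pH. If the spots fail to appear or grow, the acid is an unlikely source. She then tentatively relabels only those matching her other standards, reports the acid from the kit, and seeks GC-MS confirmation.

If diacetyl overlaps the acid, she can try a polar column or, hardware permitting, a drift tube near 120 °C. Afterwards she rechecks the standards and an ethanol-rich sample.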